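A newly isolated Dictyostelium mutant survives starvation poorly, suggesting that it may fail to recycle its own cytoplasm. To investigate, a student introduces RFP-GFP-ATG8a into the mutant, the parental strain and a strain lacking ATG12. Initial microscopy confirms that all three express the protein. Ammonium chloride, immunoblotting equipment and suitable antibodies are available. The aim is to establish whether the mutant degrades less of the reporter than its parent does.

Most people would begin by measuring free GFP at 27 kDa. With this reporter in NH4Cl-treated amoebae, however, ATG8a can be removed while RFP and GFP remain connected. The resulting 54 kDa protein is then the product to score. Passing over it as an intermediate can leave every strain reading close to zero, concealing a real defect.

1. Expose all three strains to 100 mM NH4Cl twice, for two hours each time. This slows lysosomal digestion and lets the product build up. Prepare untreated cultures as well.

2. Work out the expected masses from the construct, counting its linkers. Lyse the cells, run the blots and retain the entire 20–100 kDa region.

3. Assign the bands with antibodies. The complete reporter, near 70 kDa, contains GFP, RFP and ATG8a. The product near 54 kDa contains only the two fluorophores. Confirm that it is weaker without ATG12, although it need not vanish.

4. Measure both bands on the anti-GFP blot, subtract background and calculate:

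   Fraction cleaved = RFP-GFP / (RFP-GFP + complete reporter).

5. Examine the 27 kDa position. An empty space there does not mean that the experiment failed. If free GFP is visible and the controls show that it requires autophagy, add it above and below the division line.

6. Compare strains given the same treatment. A reproducibly reduced fraction in the mutant points to impaired autophagic degradation.

7. Image living, treated cells and divide the number of red-only puncta by the total of red-only and yellow puncta. This proportion should shift in the same direction as the blot, though the sizes of the shifts may differ.

The fraction is a suggested comparative index and gives no absolute rate. The band pattern also rests on a single construct and treatment. Whenever the linker, fluorophores or conditions change, use the deficient strain to establish afresh which fragment depends on autophagy.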